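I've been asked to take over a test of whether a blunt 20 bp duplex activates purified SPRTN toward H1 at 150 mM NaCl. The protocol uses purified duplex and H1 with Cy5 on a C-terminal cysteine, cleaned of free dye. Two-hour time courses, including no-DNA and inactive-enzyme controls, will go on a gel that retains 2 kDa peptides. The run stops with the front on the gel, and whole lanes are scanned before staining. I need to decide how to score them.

I will read each lane all the way to the bottom and count even the smallest accumulating product as cleavage. With a blunt duplex of this length, the product I expect is a peptide of about 2 kDa from the labelled end of H1, so I do not need larger fragments to call it positive.

When would I worry about a false negative? That would be with a western blot, or a dye in the middle or at the N-terminus, where the shortened protein might pass for intact H1. Here the Cy5 sits on the very piece that comes off. The gel holds a piece of that size, and the scan covers the place where it runs. The protocol already shows me what I need to see, so I have no reason to relabel anything or add a second readout.

I will run it as written. If product grows over time beyond what the two controls show, I will report that the duplex activates SPRTN. If none does, I will report no H1 cleavage under these conditions.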